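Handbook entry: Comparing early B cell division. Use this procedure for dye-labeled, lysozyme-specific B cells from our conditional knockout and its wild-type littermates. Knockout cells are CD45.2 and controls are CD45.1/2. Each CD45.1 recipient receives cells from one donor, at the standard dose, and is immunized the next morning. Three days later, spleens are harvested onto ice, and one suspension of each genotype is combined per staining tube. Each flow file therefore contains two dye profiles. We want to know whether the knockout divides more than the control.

A wild-type division profile reflects the competitors those cells met while dividing. In a shared host, knockout cells can slow their neighbors, so each population must be compared with its counterpart in parallel wild-type:wild-type mixes. Here each recipient carries one donor population, and the genotypes first meet on ice. Neither could have altered the other's division, so the ordinary group comparison applies.

1. Gate each donor population by its CD45 alleles, because unlabeled host cells would otherwise look highly divided.
2. Apply one division threshold throughout, so that the readout means the same thing in every sample.
3. Record the highly divided fraction of each donor population under its original recipient, because the mouse is the replicate.
4. Subtract the control mean from the knockout mean and calculate a confidence interval. Include experiment as a block, because immunization strength varies between days.
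5. Report the difference as the effect of donor genotype on division in this transfer system. No additional mixed groups are needed to support that statement.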